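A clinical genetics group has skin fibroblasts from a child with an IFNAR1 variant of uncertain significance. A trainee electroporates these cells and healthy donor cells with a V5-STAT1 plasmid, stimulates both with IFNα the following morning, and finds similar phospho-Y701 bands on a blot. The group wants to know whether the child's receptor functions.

**1. Do the matching bands clear the variant?**

They do not. Overexpressed STAT1 can be phosphorylated without any type I interferon signal, concealing a faulty receptor.

**2. Would transfected IFNAR1-knockout cells give an empty lane?**

Possibly, but you must check. Evidence is sparse, and laboratories differ for unknown reasons. A persisting band cannot be blamed on transfection-induced type I interferon.

**3. What should the trainee do?**

Assay endogenous STAT1 in untransfected patient, donor and knockout cells, with and without IFNα. Divide stimulated phospho/total STAT1 by unstimulated phospho/total STAT1. A result near one indicates no response.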